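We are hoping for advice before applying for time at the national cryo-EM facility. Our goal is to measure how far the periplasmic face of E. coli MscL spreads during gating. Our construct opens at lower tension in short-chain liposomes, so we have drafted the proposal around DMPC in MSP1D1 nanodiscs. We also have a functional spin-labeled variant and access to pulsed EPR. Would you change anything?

Yes, build the proposal around DSPC. Your liposome trend can point the wrong way in nanodiscs, where DMPC gives closed MscL and the nominally thicker DSPC yields flattened, wider channels. Incubate protein, scaffold and lipid at a 1:1:80 molar ratio for 40 minutes at room temperature, even though DSPC melts near 55 °C, then extract detergent in the cold. The mechanism is unconfirmed, so record DEER on these discs and a DOPC reference. Apply once DSPC consistently deviates more from simulated closed distances, and promise an expanded state, not full opening.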